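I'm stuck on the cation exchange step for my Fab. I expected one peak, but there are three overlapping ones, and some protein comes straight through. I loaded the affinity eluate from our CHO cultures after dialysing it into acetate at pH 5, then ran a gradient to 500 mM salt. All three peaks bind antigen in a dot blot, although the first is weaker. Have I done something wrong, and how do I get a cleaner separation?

Probably nothing is wrong. Fabs commonly give several peaks from charge variants, such as deamidated forms or ragged heavy chain ends. The first peak is probably the most acidic, and its weaker dot may just reflect less protein. Light chain dimers or fragments are the other possibility, especially after light chain affinity capture.

I would work through it in this order:

1. Run equal amounts of each peak and the flow-through on reduced and non-reduced gels. Charge variants look alike, while free light chain runs near 25 kDa unreduced. Light chain dimer can mimic Fab, so check with an anti-CH1 blot or intact mass.
2. Reload some flow-through onto the regenerated column. If it binds, suspect overloading or poor equilibration. If it is Fab and still passes through, check that conductivity is below about 5 mS/cm, then try pH 4.5.
3. Load no more than about 5 mg per mL of resin, slow the flow, and run a gradient spanning 50 mM either side of your peaks over 30 column volumes, collecting small fractions.
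4. If they still overlap, try MES at pH 6 if the pI allows, a pH gradient, or a finer resin such as Mono S.

Compare the peaks by ELISA at matched concentrations. If all are intact and similarly active, pooling them is fine for most research uses.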